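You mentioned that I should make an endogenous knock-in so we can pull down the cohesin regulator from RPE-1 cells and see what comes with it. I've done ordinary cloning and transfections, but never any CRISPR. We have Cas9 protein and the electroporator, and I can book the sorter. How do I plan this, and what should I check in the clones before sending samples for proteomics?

I'd electroporate Cas9 with a synthetic guide and a donor adding GFP, which serves for both sorting and nanobody pull-down. Allow two to three months.

1. Choose the terminus that tolerates a tag in published work and is shared by the relevant isoforms.
2. Order two or three guides cutting within about 10 to 20 bases of the insertion site.
3. Build a promoterless donor with a flexible linker and 500 to 800 bp homology arms, disrupting the guide site.
4. Preincubate about 100 pmol Cas9 with 120 pmol guide for 15 minutes, then electroporate 200,000 cells with 1 to 2 µg donor. RPE-1 knock-ins are inefficient, so a day of DNA-PK inhibitor helps.
5. After 7 to 10 days, sort single cells into conditioned medium, gating against donor-only cells. Expect dim fluorescence. If it's undetectable, use a selectable donor, avoiding puromycin and hygromycin unless your line is sensitive.

Sequence both junctions and any untagged allele, which often carries an indel. Prefer homozygous clones, and blot for full-length protein at parental levels. Check localisation, growth, chromosome number and sister cohesion on spreads.

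Finally, confirm that a pilot pull-down recovers SMC3 or RAD21, using Benzonase to release chromatin-bound complexes. Send two independent clones and untagged parental cells, with three or four replicates each.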